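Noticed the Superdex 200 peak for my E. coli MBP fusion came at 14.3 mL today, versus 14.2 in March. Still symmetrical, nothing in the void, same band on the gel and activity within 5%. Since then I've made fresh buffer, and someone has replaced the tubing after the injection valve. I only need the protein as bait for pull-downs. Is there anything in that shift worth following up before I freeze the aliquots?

No, go ahead and freeze them. A 0.1 mL shift is within normal variation over several months, and the new tubing could account for it by itself. A symmetrical peak, an empty void and unchanged gel and activity are all you need for pull-down bait.

Snap-freeze single-use aliquots, with about 10% glycerol if you don't already have an established storage buffer, and keep them at −80 °C. Note the tubing change in the instrument log, since anyone estimating sizes from the old calibration may see a similar offset.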